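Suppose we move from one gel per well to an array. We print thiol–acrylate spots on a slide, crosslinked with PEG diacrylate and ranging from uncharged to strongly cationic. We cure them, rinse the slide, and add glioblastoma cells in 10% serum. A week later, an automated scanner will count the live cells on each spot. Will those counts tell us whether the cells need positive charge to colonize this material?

They won't, because rinsing alone makes charge look necessary. Dialyze cured gels in water for several days, follow with an hour in 70% ethanol, and neutral gels carry roughly ten times more live cells at a week, matching highly charged ones. Nobody knows why. That is established for one glioblastoma line on one gel family, so check your printed spots. Print duplicate slides with every formulation, neutral included. Treat one set, then wash, equilibrate and seed both together. If the neutral spots catch up, treat every slide before comparing formulations.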